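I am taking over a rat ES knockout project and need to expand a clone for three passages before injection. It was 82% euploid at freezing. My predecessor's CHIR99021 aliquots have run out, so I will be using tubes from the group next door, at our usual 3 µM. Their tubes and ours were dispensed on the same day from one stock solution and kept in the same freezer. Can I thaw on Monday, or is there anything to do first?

You can thaw on Monday. Replacement CHIR99021 needs a side-by-side karyotype test when it comes from another supplier, and arguably another lot, because a different product can sharply raise aneuploidy in cells that look healthy. Your neighbours' tubes hold the same solution, stored the same way, so the source has not changed and your earlier karyotype remains a reasonable guide.

Expand the clone at 3 µM as planned, passaging about every 48 hours. Copy the supplier and lot into your records, and do the routine karyotype before injection.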